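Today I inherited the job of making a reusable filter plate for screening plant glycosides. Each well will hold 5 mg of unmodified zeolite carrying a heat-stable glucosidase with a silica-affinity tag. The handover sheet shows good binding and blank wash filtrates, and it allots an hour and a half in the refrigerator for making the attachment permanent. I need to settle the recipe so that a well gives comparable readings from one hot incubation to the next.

A rushed plate made with 0.5% glutaraldehyde would look finished while something like half its activity could still be stripped off. The tag holds through buffer washes, so blank filtrates would fool me. Since the mineral offers no amines, I am relying on bridges between neighbouring proteins, and those probably form slowly when the surface is sparsely covered, cold and slightly acidic. My bigger worry should be too little crosslinker.

I will load roughly 20 µg of enzyme per well and rinse with 50 mM phosphate, pH 6. With the outlets sealed, each well gets 100 µL of 10% glutaraldehyde in the fume hood. From a 25% bottle, that takes 100 × 10 ÷ 25 = 40 µL, plus 60 µL of buffer. The capped plate will rotate at 4 °C for 1.5 hours, followed by three 500 µL washes.

Next I need a test that undoes the tag's grip. Spare wells will get three five-minute soaks in 1 M betaine, pH 6, at room temperature. So will wells that never saw crosslinker, and those must give up their enzyme for the test to count. I will assay the input, the filtrates and the solids. Active filtrates mean I need more crosslinking, whereas a shortfall in the total points to damaged enzyme or hindered diffusion.

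I should also expect clumps tens of micrometres across. They will be easier to retain on the filter but may keep substrate out.

Finally, I will run repeated hot incubations with our actual glycosides, keeping the untreated wells, since they could do better in early rounds.

Ten percent is supported by only a few glycosidases and is no proven optimum. If I have enzyme to spare, one row will span 0.5% to 10%, and I will adopt the lowest dose that gives inactive filtrates and active solids.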